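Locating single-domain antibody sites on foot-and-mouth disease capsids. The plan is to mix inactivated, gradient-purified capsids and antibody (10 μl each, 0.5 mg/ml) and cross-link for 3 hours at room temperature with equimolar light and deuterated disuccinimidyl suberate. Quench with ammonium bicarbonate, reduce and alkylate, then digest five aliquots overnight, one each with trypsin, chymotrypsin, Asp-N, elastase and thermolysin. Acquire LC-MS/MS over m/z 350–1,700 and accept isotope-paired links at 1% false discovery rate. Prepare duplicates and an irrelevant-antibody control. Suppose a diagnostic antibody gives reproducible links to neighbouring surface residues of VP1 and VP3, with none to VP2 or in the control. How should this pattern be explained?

Cross-linking mass spectrometry was developed largely on small, soluble complexes that remain intact during labelling, digest readily and offer reactive residues near their interfaces. A capsid needs checking against each of these assumptions.

Stability is the first concern, since foot-and-mouth disease capsids dissociate into pentamers with mild acid or heat. To invalidate the map, dissociation would have to supply most of the links through a newly exposed surface. Three hours at room temperature in the neutral to slightly alkaline buffer used for this chemistry should leave much of the material intact, and cross-linking tends to stabilise it. Pentamers also retain the contacts between VP1 and VP3. Links clustered on the outer surface fit ordinary binding, although they do not establish specificity for intact particles.

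Coverage is the second concern. A cross-linked shell can resist digestion, and the reagent reacts mainly with lysines and amino termini, so some contacts will go unseen. Five proteases reduce the gaps, and recovery of VP1 and VP3 links shows that digestion worked at least there. Poor coverage could hide a VP2 contribution, but would not create the observed patch.

Chance encounters are the third concern, because the antibody is at roughly 17 µM against about 2 to 3 µM of capsid protomer. Such encounters should scatter links over accessible lysines and also occur with the irrelevant antibody. A reproducible cluster absent from that control argues strongly against them.

The best explanation is that the antibody binds a conformational site at or spanning a junction of VP1 and VP3, whose surface loops lie together in the assembled shell. The linked residues mark the neighbourhood of the footprint, within roughly 25 to 30 Å between alpha carbons, and need not be contact residues themselves. VP2 is probably outside the main site, though missing links cannot exclude a contribution. Defining the exact contacts would require mutational or structural mapping.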